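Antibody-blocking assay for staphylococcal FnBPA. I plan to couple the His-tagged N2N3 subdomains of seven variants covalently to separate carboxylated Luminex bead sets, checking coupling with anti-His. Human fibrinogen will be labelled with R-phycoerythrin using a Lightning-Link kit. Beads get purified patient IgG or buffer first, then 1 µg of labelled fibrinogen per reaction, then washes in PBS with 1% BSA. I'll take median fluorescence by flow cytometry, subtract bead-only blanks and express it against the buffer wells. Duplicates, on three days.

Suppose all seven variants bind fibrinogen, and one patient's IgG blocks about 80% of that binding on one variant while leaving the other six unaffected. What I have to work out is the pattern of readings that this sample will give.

Let's follow the fluorescence from the fibrinogen tube to the bead. We attach phycoerythrin through lysines, and we couple N2N3 through its amines too, so either step could spoil some binding sites. We are told that all seven variants bind, however, and each is compared with its own buffer wells. Differences in active protein will change the raw brightness but largely cancel in the ratio.

Now we add IgG, which occupies the susceptible variant, followed by fibrinogen. Could fibrinogen displace the antibody, or be redistributed to the other beads? One microgram is about 3 pmol, or roughly 30–60 nM in an assumed 50–100 µL. That is unlikely to overwhelm prebound blocking antibody. A few thousand beads should capture only a small share, so freeing the ligand from one set will not appreciably brighten the other six, even if they share a well.

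Then we wash. Free conjugate and unattached dye leave, along with some bound fibrinogen, but that loss should be similar in proportion with and without IgG. What stays behind nonspecifically matters slightly more, because a bead-only blank removes autofluorescence but not conjugate sticking. If sticking were 5% of the buffer signal, our expected 20% would read as 24%. It would have to be very large to hide the block, which is unlikely with BSA washes, and a bead set carrying an irrelevant protein would measure it. The IgG itself is unlabelled and adds no signal.

At the cytometer, we identify each set and calculate 100 times the IgG median minus blank, divided by the buffer median minus blank. We expect about 20% residual binding on the one variant, meaning 80% inhibition, and about 100% on each of the other six, with anti-His checks positive for all seven. That pattern shows variant-specific blocking, although the IgG could still bind the other six at sites that do not obstruct fibrinogen.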